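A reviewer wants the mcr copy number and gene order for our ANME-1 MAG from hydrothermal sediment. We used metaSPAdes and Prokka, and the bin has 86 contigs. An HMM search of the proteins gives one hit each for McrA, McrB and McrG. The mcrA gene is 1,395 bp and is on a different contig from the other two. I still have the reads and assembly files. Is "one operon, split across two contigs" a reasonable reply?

It may undercount mcrA. Some ANME-1 have a copy of about 1.7 kb with mcrBG and a highly similar one, about 300 bp shorter, elsewhere. The repeat plausibly breaks the assembly inside the operon copy, and the gene caller can skip what remains. Your HMM search would never see that piece. Steps 2 and 3 below matter most.

1. Measure how far each mcr gene lies from its contig ends. If mcrA has flanking DNA on both sides, a contig boundary did not shorten it.
2. Identify its neighbors. Flanking XerC/XerD-type tyrosine integrases are the recurring mark of the extra copy, sometimes with COG4090 genes.
3. Cut out the raw sequence from mcrG to the contig end and search it in all six frames against full-length ANME-1 McrA. Switch to nucleotide alignment for a very short stretch.
4. Align any hit and your annotated gene to a full-length reference. Parts of one gene should be complementary, allowing for assembler overlap. Sequences that occupy the same positions but have different neighbors indicate two loci.
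5. Examine reads spanning each junction and view the assembly graph. Similar depth and ANME-1 affiliation for both contigs argue against misbinning.

If you find the integrases and a fragment, tell the reviewer that there is probably an assembly-interrupted mcrBGA operon and a separate truncated mcrA. If your gene runs off its contig and complements the fragment, your proposed reply remains plausible. If too little follows mcrG to search, say that copy number is unresolved. Completeness and contamination scores cannot decide it.

Keep the wording cautious, since the evidence for this arrangement comes from only a few MAGs. Long reads or PCR can confirm yours. A tree is no substitute, because short copies can cluster with their full-length partners. The short copy's function is unknown, and its presence does not show impaired methane oxidation.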